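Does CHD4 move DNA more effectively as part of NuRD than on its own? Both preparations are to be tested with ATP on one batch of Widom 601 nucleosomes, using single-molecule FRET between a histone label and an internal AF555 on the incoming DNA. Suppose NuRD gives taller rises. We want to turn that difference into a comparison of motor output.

Write each rise as R = B + H, where B occurs without hydrolysis and H is the extra. Then ΔR = ΔB + ΔH, so taller rises could reflect binding. For isolated CHD4 here, B is about half of R, and resets are similarly common without ATP. NuRD's B needs its own measurement. Record each preparation alone and with non-hydrolysable AMP-PNP.

Subtraction cannot undo the entry dye's reduction of CHD4 sliding. Labs' findings vary, so check labelled against unlabelled nucleosomes on a sliding gel with each preparation. Then compare the two by H, the rise beyond both controls.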